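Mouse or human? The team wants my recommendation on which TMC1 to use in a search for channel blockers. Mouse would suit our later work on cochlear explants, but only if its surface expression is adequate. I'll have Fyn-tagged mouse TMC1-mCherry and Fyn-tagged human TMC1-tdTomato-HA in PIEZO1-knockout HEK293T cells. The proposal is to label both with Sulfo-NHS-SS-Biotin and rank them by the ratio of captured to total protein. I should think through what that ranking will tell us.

I can expect human to win on that ratio, without learning which traffics better. It labels well, while the mouse construct labels faintly in this line and still gets to the surface and responds to force. Dividing by total protein corrects for expression but leaves the labeling difference untouched.

So each species needs its own retained control, made by omitting Fyn. Biotinylation will do for the human pair. For the mouse pair I'll add confocal imaging with EGFP-CAAX and take the Manders fraction of marker signal that overlaps mCherry. I'm looking for a mean of about a half, against a hundredth or less in the control. I mustn't rank that number against the human pulldown ratio, since it isn't the fraction of TMC1 at the surface.

I'll back up the images by blotting isolated plasma membranes, where I expect a band in both lanes and a stronger one with Fyn.

If neither labeling nor imaging lifts mouse above its control, I'll recommend human. If imaging and the membrane blot both do, I'll take mouse into the pilot screen.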